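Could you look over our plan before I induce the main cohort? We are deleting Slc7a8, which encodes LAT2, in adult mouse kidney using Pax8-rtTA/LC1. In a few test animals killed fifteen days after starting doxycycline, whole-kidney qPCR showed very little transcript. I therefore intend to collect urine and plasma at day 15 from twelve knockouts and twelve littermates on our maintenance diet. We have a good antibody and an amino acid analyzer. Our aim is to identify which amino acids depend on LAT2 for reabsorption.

Your choice of day 15 rests entirely on mRNA, measured in an organ whose cells are seldom replaced. A stable tubular transporter can outlast its message by weeks. Cortex could still hold around two thirds of its protein at that point, and you would underestimate what LAT2 does.

First, put your antibody to work. Take pilot knockouts and controls near weeks two, four and five. Dissect cortex from medulla and immunoblot the membranes of each, because pooling them can conceal slow loss in the region doing most of the reabsorption. Normalize for loading, divide the knockout signal by the control signal, and subtract the result from one. Look for a cortical value near 0.9. On sections, confirm that tubules positive for B0AT1 have lost LAT2.

Second, provisionally move the main experiment to week five. All animals, including controls, should drink 2 mg/mL doxycycline in 2% sucrose from day 0 to day 10 and again from day 28 to day 30. This schedule is borrowed from limited experience with LAT4, and the booster's separate contribution is unknown, so your pilot has the final say. Reserve a later slot too.

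Third, load the system. On maintenance diet, other carriers may have enough reserve to hide the deletion. No later than day 28, assign each genotype to 18% casein or an isocaloric 40% casein diet, adding mice if four groups leave you short. Induce all groups at the same age so that age cannot masquerade as a diet effect.

Fourth, use days 32–34 for metabolic cage training, with a 16-hour feeding window beginning at lights-off. Collect urine over days 35–36, followed by plasma and kidneys.

Finally, run the complete urinary panel, since losses can extend to substrates of partner transporters while plasma stays normal. Verify cortical protein loss in these same animals before interpreting their excretion.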